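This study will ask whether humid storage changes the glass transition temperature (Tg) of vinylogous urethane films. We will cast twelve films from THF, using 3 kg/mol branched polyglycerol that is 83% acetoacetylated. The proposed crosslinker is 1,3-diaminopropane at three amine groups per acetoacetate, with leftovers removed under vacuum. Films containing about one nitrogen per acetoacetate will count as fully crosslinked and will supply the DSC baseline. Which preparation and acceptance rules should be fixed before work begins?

We will reduce the feed and drop the nitrogen criterion. In these networks, 1,3-diaminopropane at 2.4 or more amine groups per acetoacetate lowers Tg even after stripping. Nitrogen stays near one per acetoacetate throughout that fall, so it cannot establish full crosslinking. Holding this diamine near 1.2 gives its highest Tg, which we would use if we needed a high value. Our storage comparison does not, so we accept a Tg roughly 50 to 70 °C lower. All twelve films will use 2,2′-(ethylenedioxy)bis(ethylamine), whose Tg plateaus with excess, at 1.2 amine groups (0.6 molecules) per acetoacetate.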